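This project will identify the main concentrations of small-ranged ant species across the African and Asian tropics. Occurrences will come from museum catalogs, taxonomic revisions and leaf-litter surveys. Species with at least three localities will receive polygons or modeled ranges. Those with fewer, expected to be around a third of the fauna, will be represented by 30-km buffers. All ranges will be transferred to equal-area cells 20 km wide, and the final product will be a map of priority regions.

**Weighting.** Each species will contribute 1/(A + c) to every cell it occupies, where A is its range area. Centers will comprise the highest-scoring 10% of land. The provisional c will be 60,000 km², deliberately some twenty times a buffer's area. Sparse records usually understate ranges, so undamped weights, or a floor near buffer size, would promote collecting localities into priority regions.

**Calibration.** Because the provisional value has never been tested against true ranges, we will inspect maps at 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². We will use the lowest constant that suppresses most isolated buffer-sized patches without losing small, well-documented centers. Centers that depend on this decision will be labeled.

**Residual bias.** We will compare scores with smoothed record density. A random forest, tuned by spatial cross-validation, will relate log rarity to that density, climate, elevation, biogeographic realm and vertebrate rarity. Predictions with density fixed everywhere at its maximum will indicate which centers may owe their rank to effort. Centers appearing only in those predictions will be recommended for fieldwork.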